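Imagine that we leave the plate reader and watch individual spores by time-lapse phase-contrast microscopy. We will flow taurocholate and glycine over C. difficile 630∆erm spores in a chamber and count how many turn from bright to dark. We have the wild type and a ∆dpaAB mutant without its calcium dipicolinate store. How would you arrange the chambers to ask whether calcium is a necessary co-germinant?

Fill your key chamber with ordinary buffer, free of chelator, and mark it "no added calcium." Load the mutant, so that neighbors have no store to release. Those spores still germinate in taurocholate and glycine. In buffered suspensions, though, EGTA starts inhibiting at only 2–10 µM, and spores stalled by chelation can't tell you whether they lacked a signal or a trace metal for something else. So titrate EGTA in other chambers, take the lowest dose that largely blocks, and film four treatments: nothing, EGTA, equimolar CaCl2, and both. Judge the need for added calcium from that first chamber.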